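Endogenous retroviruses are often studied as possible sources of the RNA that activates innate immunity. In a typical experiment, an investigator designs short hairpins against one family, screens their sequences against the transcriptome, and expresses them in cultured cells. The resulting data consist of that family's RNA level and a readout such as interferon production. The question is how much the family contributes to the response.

Answering it requires measuring untargeted families too. Limited evidence suggests that even distant families can decline with the target, possibly through reduced interferon or NF-κB activity at their promoters, which sequence screening cannot predict. Select about five by expression, regardless of similarity, and assay them by RT-qPCR for each hairpin, at rest and after stimulation. Express each as 2^(−ΔΔCt) relative to reference genes and a non-targeting control. When several decline, attribute the phenotype to that broader reduction. Specificity extends only to tested families whose confidence intervals exclude an appreciable decrease.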